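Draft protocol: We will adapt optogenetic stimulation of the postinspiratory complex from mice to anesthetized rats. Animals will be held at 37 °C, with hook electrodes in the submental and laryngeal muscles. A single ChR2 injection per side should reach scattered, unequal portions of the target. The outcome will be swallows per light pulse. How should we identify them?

Comments: These injections give access to only some of the cells that launch a patterned movement. Such incomplete drive can produce contractions without their proper sequence, so counting every joint burst could overstate how often your rats swallow.

In mice, sparse, uneven expression can produce bursts in both muscle groups that peak larynx first, remain within the pulse and lengthen with it. The evidence is thin, and in rats this is only a suspicion, which you can check as follows.

1. Establish each rat's normal timing with water-evoked swallows.
2. Give 25 pulses at each of five durations from 40 to 200 ms, across the respiratory cycle.
3. Subtract submental from laryngeal peak time, and regress burst duration on pulse duration for each animal and pattern.
4. Accept as swallows those responses that match the water-evoked order, outlast short pulses and have a slope near zero.
5. Score reversed, pulse-tracking responses separately from swallows, mainly laryngeal activation and no response.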